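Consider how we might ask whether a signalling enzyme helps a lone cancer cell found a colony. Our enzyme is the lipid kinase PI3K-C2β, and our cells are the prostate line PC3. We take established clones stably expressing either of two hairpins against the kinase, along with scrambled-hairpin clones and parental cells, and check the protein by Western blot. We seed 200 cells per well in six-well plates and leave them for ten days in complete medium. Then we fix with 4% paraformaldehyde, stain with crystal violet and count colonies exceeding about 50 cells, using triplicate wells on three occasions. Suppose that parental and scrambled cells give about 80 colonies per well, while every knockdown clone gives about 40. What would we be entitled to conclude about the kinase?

At 200 cells per well, the cells settle far enough apart that each colony generally descends from one founder. To be counted, that founder must attach, survive and give rise to about six rounds of doubling within ten days. The assay measures this whole capacity, so we can lose a colony either through death or through growth too slow to reach 50 cells.

Our controls have a plating efficiency of 80 out of 200, or 40%, and our knockdowns manage 20%. Might we simply have picked feeble clones, or silenced some other gene? Individual PC3 clones do vary, but chance would have to place every knockdown clone at the same low level while leaving the scrambled clones like their parents. An off-target explanation would require two different hairpin sequences to produce the same defect by accident. Neither is likely, and agreement across three occasions argues against a seeding error.

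Provided that our blots confirm depletion, we are entitled to conclude that PI3K-C2β helps isolated PC3 cells form colonies, and that reducing it roughly halves their colony-forming efficiency under these conditions. Since the hairpins deplete the whole protein, our conclusion concerns the protein rather than its catalytic activity specifically. Whether it acts on survival, division or both is the next question, but we have good evidence that it helps a lone cell found a colony.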